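If neurons in a mouse's dentate gyrus grow more active over weeks of training, you might hastily call it learning. But a heavily expressed, slow calcium indicator can itself make those cells excitable, in trained and untrained mice alike. More generally, what we add to watch living tissue is also a treatment.

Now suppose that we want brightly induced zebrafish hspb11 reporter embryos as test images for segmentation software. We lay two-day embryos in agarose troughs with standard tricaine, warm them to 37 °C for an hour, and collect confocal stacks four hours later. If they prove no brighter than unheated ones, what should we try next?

Ask what we have added purely to get a good picture, because anything of that sort may also change the activity behind the signal. In the mouse it was the indicator, and activity went up. Here it is the anesthetic, and muscle activity goes down. We could easily decide that a perfectly good transgene had been silenced. And whereas the mouse imager can choose a gentler indicator, another paralytic would probably leave us just as badly off.

You see, mild heat seems to turn this reporter on by making muscles overactive, and tricaine for that one hour blocks the induction completely. So keep the same temperature and duration, but let 20–30 embryos move in drug-free medium. Check that they twitch more than unheated siblings, wait four to five hours, and only then anesthetize them for the stacks.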